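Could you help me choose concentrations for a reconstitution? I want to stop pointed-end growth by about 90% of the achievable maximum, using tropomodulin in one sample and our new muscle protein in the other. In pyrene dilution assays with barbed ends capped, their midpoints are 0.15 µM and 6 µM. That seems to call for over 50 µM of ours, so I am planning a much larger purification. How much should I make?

Your 6 µM describes subunit loss, but you want to stop addition, which can take around a hundredfold less capper. That gap is known from just one protein family, so measure yours before scaling up.

Incubate barbed-end-capped seeds with each protein, from low nanomolar to micromolar, then add 2 µM pyrene-labeled actin. Divide initial slopes by the control without either protein, and fit r = 1 − A·c/(K + c), where c is concentration and A is maximal inhibition. About nine times the midpoint K gives 90% of that maximum. Size your purification from this dose.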